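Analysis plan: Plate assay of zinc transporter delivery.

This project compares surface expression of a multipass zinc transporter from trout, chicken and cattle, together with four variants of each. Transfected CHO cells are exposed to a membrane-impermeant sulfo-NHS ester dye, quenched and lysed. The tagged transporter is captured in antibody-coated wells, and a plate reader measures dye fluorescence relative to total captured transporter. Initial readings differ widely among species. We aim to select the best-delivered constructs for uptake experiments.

Eligibility of the plate readings. This decision takes priority over any ranking. The dye reacts with amines just as sulfo-NHS-biotin does, so fluorescence is the product of surface amount and labeling efficiency. Dividing by total transporter leaves that efficiency uncorrected. Even close orthologs can label very differently, and one species cannot validate another.

We will model every construct and count its extracellular lysines, excluding those that are buried, next to the membrane or in salt bridges. Readings will be accepted only where exposed lysines remain, the variants leave them undisturbed, and a known surface-localized version reads well above its ER-retained counterpart. The structural criteria are not experimentally established, which makes this control comparison essential.

Alternative measurement. If any construct fails, comparisons involving it will use confocal microscopy. Transporters bearing C-terminal mCherry will be coexpressed with EGFP-CAAX, with surface-targeted and retained versions of each parent in every session. An operator unaware of sample identity will choose cells with distinct borders. Acquisition settings and thresholding rules will be constant.

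Endpoint. We will compute a thresholded Manders coefficient per cell. Its numerator is summed EGFP intensity in pixels exceeding both channel thresholds, and its denominator is summed EGFP intensity in all pixels exceeding the EGFP threshold.

Replication. Variation in the controls will determine sample size. Constructs will be ordered by their means across independent transfections, with gaps inside replicate variation reported as ties.

Confirmation. Leading constructs will undergo plasma membrane isolation and western blotting, normalized to Na/K-ATPase. Because organelle carryover gives even retained protein a band, we will require signal above the retained control and probe for an ER marker. Constructs supported by both microscopy and fractionation will advance despite low dye readings.

Limits. Colocalization distinguishes large differences, but it is unvalidated for fine ordering and cannot demonstrate insertion. Transport activity will be measured separately.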